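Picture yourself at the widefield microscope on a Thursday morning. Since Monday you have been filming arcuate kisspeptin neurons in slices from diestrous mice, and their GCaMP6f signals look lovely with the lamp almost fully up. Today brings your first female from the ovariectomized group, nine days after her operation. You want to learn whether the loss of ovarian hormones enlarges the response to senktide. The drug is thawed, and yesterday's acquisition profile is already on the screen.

That profile could cost you your answer. Removing the gonads can make these neurons several times brighter at rest, although the promoter is constitutive, protein levels look alike and events come no more often. Add senktide, and the camera may run out of range, flattening the very response you came to measure. So make today a pilot. Challenge slices from both groups with your top dose, inspect the raw peaks, and turn down the light wherever they approach saturation, keeping gain and exposure steady and noting the power. We have little evidence on the exact brightness ratio, so find it on your own rig.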